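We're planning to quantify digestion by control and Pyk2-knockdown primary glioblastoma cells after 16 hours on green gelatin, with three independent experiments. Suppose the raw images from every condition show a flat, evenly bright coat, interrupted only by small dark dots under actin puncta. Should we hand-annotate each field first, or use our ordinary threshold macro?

I'd ask first whether the film stays in place during the experiment, because displacement can corrupt a surface measurement. Ionic liquids, for instance, can lift a carbon coating, leaving droplets on the wrong material. Pyk2 knockdown can similarly make glioblastoma cells tear gelatin, probably by traction, adding false digestion that must be scored separately.

That leaves sharp gaps beside bright folds, however, and the images you describe have neither, even in the knockdown after the full incubation. Dots beneath actin puncta are what digestion looks like. Use the macro, with one threshold chosen from intact gelatin and clear digestion, and divide degraded area by nuclei for each coverslip.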